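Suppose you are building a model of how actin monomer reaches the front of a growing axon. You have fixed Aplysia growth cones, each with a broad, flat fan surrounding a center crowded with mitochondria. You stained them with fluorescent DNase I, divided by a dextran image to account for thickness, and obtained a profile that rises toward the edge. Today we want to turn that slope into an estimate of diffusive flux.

Notice those central mitochondria. They bind DNase I and exclude dextran, so your slope is probably too shallow and your flux too small. Filament pointed ends bind the probe too. Before modeling, permeabilize sister cells alive in cytoskeleton-stabilizing buffer, wash out the monomer, then fix, stain and image identically. In each region, divide their mean DNase I intensity by that of your original cells. That gives the non-extractable fraction, f. Model both the plain ratio and the ratio times (1 − f), because this correction is unvalidated and evidence for the bias's direction is thin.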